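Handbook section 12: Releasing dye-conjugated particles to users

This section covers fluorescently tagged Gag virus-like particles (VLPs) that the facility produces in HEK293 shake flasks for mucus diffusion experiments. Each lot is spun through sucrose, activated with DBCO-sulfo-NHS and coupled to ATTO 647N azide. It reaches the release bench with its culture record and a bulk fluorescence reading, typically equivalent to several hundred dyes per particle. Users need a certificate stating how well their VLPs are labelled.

Never certify a lot from bulk fluorescence alone. Extracellular vesicles from the same flask can take up nearly all the dye while only around 5% of VLPs become visibly positive. Presume that vesicles hold the label until these steps show otherwise.

1. Track particles by Gag fluorescence and by scattering, and enter f = 1 − fluorescent/total on the worksheet. This estimates the vesicle content, which the cushion does not remove.

2. Determine mean dyes per particle, M, net of a control with DBCO omitted. The control removes signal from dye that merely sticks or carries over. Also enter M/f, the vesicle loading that would explain the whole reading.

3. Measure dyes per particle, E, on vesicles from a parallel mock transfection. Reproduce the lot's vesicle concentration, reaction conditions and culture history. Untransfected cells left to plateau are unsuitable because their vesicles can bind roughly double the dye.

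4. Compute (M − fE)/(1 − f) and propagate replicate errors. This is the loading attributable to VLPs, assuming both sets of vesicles react alike. If its interval includes zero, the bulk reading provides no evidence of VLP labelling.

5. Acquire two-channel images and score Gag-only, dye-only and dual-colour objects. Peaks separated by more than about 200 nm, one particle diameter, belong to different objects. Certify dual-colour objects as a percentage of all Gag-positive objects, because that answers the user's question.

6. Check the dye-only share of objects against f. Agreement supports near-complete vesicle labelling, but only indirectly, as unstained vesicles do not appear.

7. Note each population's dye brightness and the microscope used. Confocal negatives may still bear tens of dyes that single-molecule imaging would reveal.

8. Where steps 4 and 5 both place the dye on vesicles, offer vesicles as the tracer or propose genetic display. Raising the bulk signal further would not demonstrate a fix.

Validate any new cell line or chemistry separately, as these expectations rest on one production system and do not cover non-enveloped VLPs.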